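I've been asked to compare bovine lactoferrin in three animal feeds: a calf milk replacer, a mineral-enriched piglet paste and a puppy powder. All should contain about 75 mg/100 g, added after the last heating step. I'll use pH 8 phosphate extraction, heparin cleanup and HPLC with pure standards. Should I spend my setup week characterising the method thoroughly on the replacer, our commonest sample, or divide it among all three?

Heat damage comes to mind first, but the protein goes in after the heating is over. I'm less comfortable about letting one material speak for the others. When an analyte has to be freed from its surroundings and then caught again, the yield depends on those surroundings, and unequal yields pass for unequal contents.

Any of these feeds might hold lactoferrin back, and multivalent metals in the paste could inhibit its binding to heparin. I might then rank the paste last when it contains just as much. That is only a suspicion, but even among dairy foods, where plain phosphate often does well, labs get very different recoveries from partially hydrolysed formula without knowing why.

I'll divide the week, then. Each feed gets unspiked portions and spikes bracketing 75 mg/100 g, extracted twice in warm phosphate. Where recovery is under 90%, I'll compare spikes added before and after extraction to locate the loss, and try pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. I'll test the complete mixture, because screening additives singly can miss their joint benefit. Being below 100 mg/100 g, I'll allow for two or three extractions. The recipe's support is one lab's work on dairy foods, so each feed that needs it must pass a new spike check before I compare contents.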